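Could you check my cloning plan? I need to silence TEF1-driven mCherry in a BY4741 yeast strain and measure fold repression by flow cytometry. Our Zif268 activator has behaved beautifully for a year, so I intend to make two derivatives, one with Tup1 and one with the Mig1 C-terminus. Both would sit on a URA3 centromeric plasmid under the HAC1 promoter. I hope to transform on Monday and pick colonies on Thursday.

Move both designs onto TetR, or Thursday may bring nothing to pick. Direct Zif268 fusions to Tup1 or the Sin3 C-terminus can cripple growth at exactly the expression level you propose. Your activator cannot warn you, because the likely trouble is silencing of essential genes near chance matches to Zif268's short site. The Mig1 derivative may grow, but can split into repressed and unrepressed cells. On TetR, with its 19-base operator, these domains give ordinary colonies.

1. Assemble TetR, an SV40 nuclear localisation linker, and either Tup1 or Mig1 residues 123–504. Keep your vector and promoter.
2. Add four tet operators to the mCherry promoter, and use that reporter without repressor as your reference.
3. Confirm growth in your final strain before reserving the instrument.
4. Examine the histograms. With TetR–Tup1, expect about nine cells in ten to be dark. The rest may have lost the plasmid.
5. Check that 50 µM tetracycline brings fluorescence back throughout.

The evidence against Zif268 is slim, so you can test it by plating your original design alongside.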